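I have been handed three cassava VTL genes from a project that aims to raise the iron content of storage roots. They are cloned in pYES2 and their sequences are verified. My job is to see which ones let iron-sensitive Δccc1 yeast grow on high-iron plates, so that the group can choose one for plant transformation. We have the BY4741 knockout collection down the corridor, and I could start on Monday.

What would I do with a blank spot? The group would drop that gene, so I need a host that gives modest activity a fair chance. BY4741 can show nothing for VTLs that rescue in DY150, a W303 derivative. Picking more colonies would never warn me, because they would all be BY4741.

My first task is therefore to write away for DY150 Δccc1 and its parent. If I try our own strain while waiting, I must redo every negative in DY150 before anyone drops a gene. The basis for this preference is slim, and having both sets would tell me whether it applies to cassava.

I will spot fivefold dilutions on synthetic galactose plates minus uracil, with and without 5 mM FeSO4. I need matched controls: parent plus vector, mutant plus vector, and mutant plus VIT1. I will also ask for a proven VTL, since VIT1 might work where weaker proteins go unseen.

Once the controls behave, anything that consistently beats the mutant plus vector counts. That would suggest iron leaves the cytosol, though I still would not know where the protein sits in a root.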